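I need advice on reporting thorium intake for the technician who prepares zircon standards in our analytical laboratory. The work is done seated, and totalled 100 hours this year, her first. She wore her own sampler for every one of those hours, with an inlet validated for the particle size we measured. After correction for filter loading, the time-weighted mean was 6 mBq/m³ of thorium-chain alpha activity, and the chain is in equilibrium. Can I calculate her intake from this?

An air filter represents intake only as well as it represents the air that a particular person breathed. Trouble comes when occasional samples from colleagues stand in for that person, when the inlet misses coarse particles, or when exertion exceeds the assumed level. Highly exposed workers assessed that way can inhale several times their recorded amount, and need checking by urine analysis or lung counting.

Your technician wore her own validated sampler throughout the work. There is no borrowed average or unsampled task, and seated work gives no reason to assume heavy breathing. Go ahead with the ordinary calculation.

1. Multiply 100 hours by the light-work rate of 1.2 m³/h to obtain 120 m³.
2. Multiply by 6 mBq/m³ to obtain 720 mBq of alpha activity.
3. Divide by six to obtain 120 mBq, or 0.12 Bq, of thorium-232 for the year.

Report that value with its assumptions and apply no extra multiplier. Such a small intake would be invisible to a lung counter and lost in dietary thorium in urine. Continue the same sampling next year.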